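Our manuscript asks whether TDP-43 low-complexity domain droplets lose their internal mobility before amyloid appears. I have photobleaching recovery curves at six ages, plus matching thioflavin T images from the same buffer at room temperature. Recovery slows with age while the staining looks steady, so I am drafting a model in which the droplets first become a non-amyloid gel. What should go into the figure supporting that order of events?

Condensates can look equally round and equally stained before and after a sample develops amyloid, so steady staining cannot establish your order of events.

Record bulk thioflavin T fluorescence from mixing, under your photobleaching sample conditions. Subtract the dye blank, scale the fresh signal to zero and any clear plateau to one, and mark the half-time at 0.5. Overlay your mobility measurements, then use electron microscopy to look for fibrils in fresh, newly slowed and plateau samples. The bulk curve cannot tell you whether fibrils grow inside or outside the droplets.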